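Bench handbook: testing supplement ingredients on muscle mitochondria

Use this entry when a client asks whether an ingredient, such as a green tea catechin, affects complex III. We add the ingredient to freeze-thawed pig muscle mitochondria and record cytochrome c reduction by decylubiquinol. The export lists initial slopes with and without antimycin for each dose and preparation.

1. Plot the total rate, the antimycin rate and their difference in identical units. Redox-active ingredients can raise the antimycin rate alone, so even dose-matched subtraction can mimic inhibition.
2. Compare each with its vehicle, using confidence intervals across preparations, to establish which moved. A falling total with stable background supports inhibition. Rising background under a convincingly steady total suggests interference. Both can occur together.
3. If background rises, test the substrates without mitochondria to look for direct reactions, and check oxygen consumption, because side reactions can also hide real inhibition.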